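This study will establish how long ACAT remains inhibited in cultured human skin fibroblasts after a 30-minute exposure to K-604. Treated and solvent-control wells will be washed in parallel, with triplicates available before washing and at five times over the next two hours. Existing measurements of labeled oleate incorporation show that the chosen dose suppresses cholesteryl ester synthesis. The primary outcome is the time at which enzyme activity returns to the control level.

Recovery will be measured in CHAPS lysates, because even brief inhibition accumulates cholesterol around ACAT and inflates intact-cell labeling after washout. Each 10 µL sample will enter 100 µL of mixed micelles supplying excess cholesterol (1.8 mM, with 11.1 mM phosphatidylcholine and 9.3 mM taurocholate). Following ten minutes with labeled oleoyl-CoA at 37°C, cholesteryl ester will be isolated by TLC and counted. Blank-subtracted activity per milligram of protein will be reported as a percentage of time-matched control. Unwashed cells must show dose-dependent inhibition, confirming that the drug's effect survives preparation.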